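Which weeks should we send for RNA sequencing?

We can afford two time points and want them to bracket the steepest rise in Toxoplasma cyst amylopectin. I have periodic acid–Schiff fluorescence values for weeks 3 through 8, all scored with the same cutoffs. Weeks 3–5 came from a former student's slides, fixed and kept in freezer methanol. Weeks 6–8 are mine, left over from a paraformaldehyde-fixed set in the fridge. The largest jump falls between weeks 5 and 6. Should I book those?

Hold off, because your jump sits exactly where the slide handling changes. Cysts fixed and stored in cold methanol stain more dimly than those given paraformaldehyde and buffer. That alone could create a step between weeks 5 and 6, or exaggerate a real one. Alcohol's reputation for saving carbohydrate applies to soluble glycogen and carries over poorly to insoluble amylopectin.

You can still read the direction of change within each set. You cannot compare slopes or join the sets, and there is no conversion factor, as the effect has only been described qualitatively.

To choose your samples, rebuild the curve:

1. Collect the early weeks again, continuing through at least week 6 and ideally week 8.
2. Immerse the deposited cysts in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then keep them in PBS at 4 °C.
3. Give duplicate slides from one harvest short and long waits, since aging in PBS has not been ruled out.
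4. Use identical staining times, exposure and cutoffs throughout.

Then sequence the adjacent weeks with the greatest increase in bright-pixel fraction.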